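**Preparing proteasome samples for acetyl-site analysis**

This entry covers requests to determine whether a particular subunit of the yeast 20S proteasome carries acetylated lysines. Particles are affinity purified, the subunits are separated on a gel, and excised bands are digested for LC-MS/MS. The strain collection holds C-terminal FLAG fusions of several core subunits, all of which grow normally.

1. Select a strain with FLAG on a different core subunit. Tagging the subunit under study can suppress its acetylation, and no spectrometer can recover a missing modification.
2. Purify intact particles, so that the untagged target accompanies the bait.
3. Analyze the target's band, normalizing acetyl-peptide intensities to its other peptides to correct for recovery.
4. Compare any tagged version with this preparation before relying on it. The concern rests on one protein, the septin Shs1, but neither small tags nor normal growth guarantee safety.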